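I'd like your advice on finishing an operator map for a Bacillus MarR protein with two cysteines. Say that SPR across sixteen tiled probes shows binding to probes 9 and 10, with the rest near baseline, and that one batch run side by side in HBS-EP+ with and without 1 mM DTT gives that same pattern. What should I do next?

Adjacent tiles respond together when the DNA they share carries a binding site. Oxidation becomes a concern when a cysteine-containing regulator gives strong signals on every tile in buffer without reductant, which can mask its operator. Your protein picks out the same two probes in either buffer, so your pattern can be read directly.

Carry on in standard HBS-EP+. Align probes 9 and 10, take their overlap as the operator-containing region, and narrow its boundaries with shortened probes in the usual way.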